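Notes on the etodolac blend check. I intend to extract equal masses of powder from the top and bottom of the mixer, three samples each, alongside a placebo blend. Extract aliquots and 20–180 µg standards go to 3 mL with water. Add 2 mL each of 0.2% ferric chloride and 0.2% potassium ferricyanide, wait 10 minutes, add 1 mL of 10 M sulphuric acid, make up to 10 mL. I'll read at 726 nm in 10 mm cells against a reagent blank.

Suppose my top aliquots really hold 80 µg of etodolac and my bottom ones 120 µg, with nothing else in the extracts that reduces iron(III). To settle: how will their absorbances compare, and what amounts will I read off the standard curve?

The bottom aliquots will give about 1.5 times the absorbance of the top ones, and I'll read about 80 µg for the top and 120 µg for the bottom.

Etodolac reduces iron(III), and the resulting iron(II) forms Prussian blue with ferricyanide in proportion to the drug. Could the reagents run short and compress the difference? The larger aliquot holds roughly 0.4 µmol of drug against over 10 µmol of each reagent, so there is ample excess. The final concentrations, 8 and 12 µg/mL, sit well inside my identically treated 2–18 µg/mL standards. The placebo should read near zero, and the difference will mean the blend is not uniform.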